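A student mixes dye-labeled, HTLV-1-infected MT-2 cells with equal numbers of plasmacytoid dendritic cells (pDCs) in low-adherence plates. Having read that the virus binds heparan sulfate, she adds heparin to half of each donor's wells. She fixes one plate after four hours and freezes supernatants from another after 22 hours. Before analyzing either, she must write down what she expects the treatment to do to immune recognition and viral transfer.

**1. What should she predict for interferon, and why?**

She should predict an increase. Expecting blockade assumes accessible virions, but intact infected cells hold them in a matrix that probably protects them from competitors. Heparin, with its many charged sites, may instead fasten this matrix to pDCs. Bridging is inferred and the evidence is narrow, so she should try several doses in her own line.

**2. How can she test whether adhesion is responsible?**

She should stain the fixed cells for CD123, acquire about 8,000 imaging cytometry events and visually verify pairs. Contact frequency is conjugates / (conjugates + single pDCs + single MT-2 cells). Higher frequency and higher interferon within donors support adhesion, provided that heparin does not alter responses to a soluble TLR7 agonist. The envelope's receptor-binding domain provides a control showing that inhibition is detectable.

**3. Would extra interferon imply extra transmission?**

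No. Heparin can strengthen contact and sensing without detectably affecting transmission. She needs a separate reporter T-cell measurement before concluding anything about transfer.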